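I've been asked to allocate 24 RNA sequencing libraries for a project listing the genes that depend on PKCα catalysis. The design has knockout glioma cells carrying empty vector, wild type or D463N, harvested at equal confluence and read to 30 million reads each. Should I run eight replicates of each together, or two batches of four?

Either way, every entry on the list would rest on one alteration doing only what was intended. When a change also knocks out something else, both losses are booked to the intended one, and replication just makes the wrong attribution more precise. I remember that the E. coli library deletion of the activator yqhC clips its target gene too, so the target looks utterly dependent in every repeat.

Our collateral damage would be to PKCα's non-catalytic work, and genes responding to that would inflate the list. D463N is primed, but holds ATP over 1,000-fold more weakly than wild type. Possibly as a result, it can miss transcriptional effects that the equally dead D463H retains or amplifies. The literature is divided, so our own cells need checking.

I'll propose four groups of six, adding D463H and balancing groups across batches. Before harvesting, we should measure ATP affinities by titration and match protein levels, since D463N can run low. Only genes that neither mutant restores will be listed as candidates for catalytic dependence, to be corroborated by acute inhibition.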